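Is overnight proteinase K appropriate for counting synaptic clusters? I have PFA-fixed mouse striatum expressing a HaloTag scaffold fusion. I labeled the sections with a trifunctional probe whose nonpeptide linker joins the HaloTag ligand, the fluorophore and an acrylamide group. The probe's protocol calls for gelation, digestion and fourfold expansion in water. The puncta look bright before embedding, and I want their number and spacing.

Yes, digest as directed. Protease threatens the signal when a fluorophore's only attachment to the gel runs through protein. In that case, omitting softening is worth testing on one section if twofold expansion is enough, though success varies among labs. Your probe's acrylamide group joins the polymer itself, so incorporated dye stays put after the protein is cut. Digestion also lets the tissue reach fourfold evenly. Follow your usual protocol, compare images taken before and after for distortion and missing puncta, and correct spacings for the measured enlargement.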